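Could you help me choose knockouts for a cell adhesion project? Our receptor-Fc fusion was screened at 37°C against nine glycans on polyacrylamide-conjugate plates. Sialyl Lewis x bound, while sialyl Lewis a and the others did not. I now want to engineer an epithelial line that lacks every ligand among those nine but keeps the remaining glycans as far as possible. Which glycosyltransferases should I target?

Your knockout design depends on eight negatives that are still unresolved. A glycan can be silent on one carrier yet bind on another or on cells, so you could leave a ligand intact. Evidence on how often this happens is sparse, but checking is quicker than rebuilding a line.

First, obtain all nine on both human serum albumin and polyacrylamide, with precursor chains where possible. Coat them side by side at about 10 µg/ml and titrate the receptor at 37°C and 4°C, subtracting each glycan-free carrier's signal. Verify coating, although that cannot establish receptor access.

Next, compare cells transfected with the relevant glycosyltransferases against empty-vector controls. Their glycans are mixed, so treat this as corroboration. Confirm hits by preincubation with soluble conjugate, starting near 400 µg/ml, against a non-binding control.

Then choose enzymes covering every glycan that binds reproducibly and specifically on either carrier. Drop a candidate only if both forms fail at both temperatures with working controls and the cells do not suggest otherwise.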